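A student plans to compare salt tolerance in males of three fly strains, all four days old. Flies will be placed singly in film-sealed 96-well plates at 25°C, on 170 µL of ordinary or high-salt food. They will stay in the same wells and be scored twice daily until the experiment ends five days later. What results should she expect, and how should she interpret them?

Model answer: Age often confounds stress tests, but these flies are age-matched.

Several strains share one form of housing, which can make those least adapted to it look weak for reasons unrelated to the treatment. In sealed wells, condensation appears to cause such strain-dependent deaths. Assays lasting weeks therefore benefit from new plates every 2–3 days, though not from larger wells.

That is a problem of prolonged housing, however. Stress assays of up to about ten days can run without transfers, and hers finishes in five.

She should expect nearly all flies on ordinary food to survive, and a sufficiently high salt dose to kill the less tolerant strains sooner. She can leave the flies in their original plates, compare each strain's survival curve with its control, and read reproducible differences as differences in tolerance of the salty diet.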